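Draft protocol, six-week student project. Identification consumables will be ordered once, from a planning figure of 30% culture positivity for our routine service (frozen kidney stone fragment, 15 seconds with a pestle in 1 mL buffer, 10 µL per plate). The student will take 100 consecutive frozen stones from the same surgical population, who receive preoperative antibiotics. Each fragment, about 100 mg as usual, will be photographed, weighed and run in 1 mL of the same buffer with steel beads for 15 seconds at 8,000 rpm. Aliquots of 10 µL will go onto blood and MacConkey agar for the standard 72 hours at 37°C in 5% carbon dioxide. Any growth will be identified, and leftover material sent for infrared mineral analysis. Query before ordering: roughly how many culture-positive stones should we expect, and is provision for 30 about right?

The 30% figure describes what the routine method recovers, so it transfers only as far as the methods match. Freezing and preoperative antibiotics can both depress recovery, but both are already built into it. The population, fragment mass, buffer and plated volume are also unchanged, and incubation is standard. Photography and weighing add some opportunity for contamination, but little with sterile handling.

The substantive change is from a pestle to steel beads. Bead milling is familiar as a lysis method, which raises the possibility of lower recovery. Efficient bacterial lysis, however, generally uses fine glass or zirconia beads and longer runs. Steel beads for 15 seconds should mainly break up the stone, with limited heating, although mineral grit could kill some cells.

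The opposite effect looks stronger. Fifteen seconds with a pestle is likely to leave much of a hard stone as coarse pieces, which settle and never enter the pipette. Bacteria can lie within the mineral layers, where they are also relatively sheltered from antibiotics that suppress those on the surface. Each plate receives only 1% of the suspension, so about 100 viable units must be released to average one colony. Finer milling should expose more of the interior and disperse clumps, potentially carrying lightly colonized stones over that threshold. Since any growth will be identified, even a single colony uses consumables. Milling cannot make a sterile stone positive, however, and the number of colonized stones currently missed is unknown, so the size of any gain is a judgement.

Even with no gain, 100 stones at a true rate of 30% would give about 21 to 39 positives through sampling alone. Provision for exactly 30 would then run out nearly half the time.

The best planning estimate is about 40 positive stones, with a plausible range of 25 to 55. Confidence is high that provision for 30 is too tight, but only moderate that milling will raise the rate. The single order should cover about 55 positive stones, at the service's usual number of isolates per positive culture.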